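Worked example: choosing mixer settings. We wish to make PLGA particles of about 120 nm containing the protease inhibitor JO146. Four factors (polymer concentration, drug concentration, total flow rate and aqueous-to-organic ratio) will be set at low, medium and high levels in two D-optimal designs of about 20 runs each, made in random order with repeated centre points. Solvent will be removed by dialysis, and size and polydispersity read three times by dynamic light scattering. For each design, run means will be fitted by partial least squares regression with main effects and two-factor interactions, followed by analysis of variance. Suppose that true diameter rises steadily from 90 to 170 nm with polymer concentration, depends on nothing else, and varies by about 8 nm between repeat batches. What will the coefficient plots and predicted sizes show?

A D-optimal design chooses runs that let the effects be estimated nearly independently, and partial least squares then gives coefficients close to those of ordinary regression. Here, 20 runs support 11 terms, including the intercept. The three light-scattering readings are averaged, so error is correctly judged between batches. With factors coded from −1 to +1, batch scatter of 8 nm gives each coefficient a standard error of roughly 2 nm.

Both coefficient plots will therefore show one dominant positive bar for polymer concentration, about 40 nm per coded unit, and analysis of variance will find the model highly significant. The other three factors and six interactions will lie near zero. One may occasionally just reach significance by chance, but it will be small and unlikely to recur in the other design.

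Predicted sizes will run from about 90 through 130 to 170 nm. For a roughly linear rise, 120 nm falls three-eighths of the way up the polymer range, with individual batches scattering by about 8 nm around that target.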